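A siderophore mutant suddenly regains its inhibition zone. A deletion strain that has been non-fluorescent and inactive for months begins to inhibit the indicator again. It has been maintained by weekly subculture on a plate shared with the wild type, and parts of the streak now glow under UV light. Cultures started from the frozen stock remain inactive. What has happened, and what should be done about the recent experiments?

The working culture has almost certainly been contaminated by wild type from the shared plate. A true deletion cannot revert, and a suppressor restoring both fluorescence and inhibition is very unlikely.

1. Restart from the frozen stock and confirm the deletion by PCR on a single colony.
2. Before discarding the old plate, streak a glowing patch on King's B and test fluorescent colonies with primers flanking the deletion, alongside wild-type and frozen mutant controls. A wild-type band confirms contamination. If a purified fluorescent colony gives only the deletion band, save and sequence it.
3. Treat every experiment since the line was last verified as suspect, including those before the glow appeared, because a small wild-type minority is easily missed. Saved pellets and plate photographs may help date the problem.
4. Repeat those experiments, starting with any that support key conclusions, and recheck strains derived from the line. Flag the affected data and tell anyone who received them or the strain. Work started directly from the frozen stock can stand.

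From now on, keep one strain per plate, restreak from the freezer every week or two, and check the mutant under UV with each assay.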